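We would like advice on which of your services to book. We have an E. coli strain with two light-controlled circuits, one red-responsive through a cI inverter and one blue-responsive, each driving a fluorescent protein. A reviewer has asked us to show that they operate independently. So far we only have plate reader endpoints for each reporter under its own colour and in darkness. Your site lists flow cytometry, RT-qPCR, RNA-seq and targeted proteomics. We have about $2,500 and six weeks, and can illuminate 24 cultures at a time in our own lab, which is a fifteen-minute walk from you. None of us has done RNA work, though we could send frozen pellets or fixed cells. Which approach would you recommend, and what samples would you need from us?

We recommend flow cytometry. It measures both reporters in each cell, so it can reveal crosstalk and unresponsive subpopulations, with no RNA work. Your missing evidence is each reporter's response to the other colour and to both together.

1. For the first run, grow three colonies under darkness, red, blue and both colours, making 12 cultures. Add a nonfluorescent host and an induced single-colour control for each reporter.
2. For the second, test four red intensities, including zero, with and without blue, in triplicate, making 24 cultures. Reverse the colours in a third run.
3. Start from dark overnights and keep your usual induction time, allowing the slower inverter to settle.
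4. Chill 1 mL of each culture, resuspend in PBS with a translation inhibitor your strain is sensitive to, and incubate for an hour at 37 °C in darkness to mature the reporters. Bring them over on ice, wrapped in foil.

Independence means each response stays within a preset margin, say 20%, when the other colour is added. Watch for blue affecting the red circuit, since phytochromes also absorb blue. Also watch for red raising the blue reporter, because cI peaks when the inverter's output is off and may suppress even unconnected circuits. Burden would lower it instead. If red shifts it, repeat with an inverter-free red circuit, so start building that now. Losing the effect implicates the inverter.

Send us your fluorophore names so we can confirm filters and quote, but this should fit your budget and deadline. Fixed cells ease scheduling, though fixation can dim reporters. Add RT-qPCR on frozen pellets only if the reviewer wants transcript evidence.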